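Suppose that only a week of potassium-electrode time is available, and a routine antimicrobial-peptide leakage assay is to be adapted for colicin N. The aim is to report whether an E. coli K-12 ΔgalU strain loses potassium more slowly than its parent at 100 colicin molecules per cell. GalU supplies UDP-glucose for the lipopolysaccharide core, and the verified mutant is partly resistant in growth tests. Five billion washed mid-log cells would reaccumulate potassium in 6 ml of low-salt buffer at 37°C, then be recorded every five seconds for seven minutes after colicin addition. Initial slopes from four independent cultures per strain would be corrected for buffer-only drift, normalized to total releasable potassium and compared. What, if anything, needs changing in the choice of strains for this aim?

Your strains need to differ in a way the colicin can encounter, while both giving a readable potassium signal. Colicin N uses the lipopolysaccharide core and OmpF to enter, then depends on Tol proteins to reach the inner membrane. A long O antigen could mask the surface, but K-12 lacks one, so the parent exposes the core that ΔgalU truncates. The partial resistance in growth tests supports a relevant difference, although it doesn't guarantee slower leakage.

Your dose is about 0.14 nM, and a single open channel can drain a cell. I would therefore expect the slope to largely reflect how quickly cells acquire a channel, so poorer binding or entry has a good chance of showing. Equal slopes would still be an answer at this dose.

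Once released, the potassium has to register. Five billion cells at roughly a femtolitre and 200 mM each hold about a micromole, or around 170 µM in 6 ml, which is well within electrode range in a low-potassium buffer. The mutant might load less or leak more spontaneously, but normalizing to releasable potassium addresses pool size, and your buffer-only correction addresses baseline loss. Unaffected cells could take some potassium back up, but they have already reloaded, and net loss is what you are comparing. Transport mutants would compromise the loading step itself.

Deleting galU also affects other UDP-glucose products and may alter porin levels. That would matter if you attributed slower leakage specifically to colicin binding the core, which would call for complementation and further controls. Your aim is only to report whether this verified mutant loses potassium more slowly than its parent, and those effects are part of its phenotype.

Nothing needs changing in the choice of strains. Use the week to compare ΔgalU with its parent, with four independent cultures each, as planned.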